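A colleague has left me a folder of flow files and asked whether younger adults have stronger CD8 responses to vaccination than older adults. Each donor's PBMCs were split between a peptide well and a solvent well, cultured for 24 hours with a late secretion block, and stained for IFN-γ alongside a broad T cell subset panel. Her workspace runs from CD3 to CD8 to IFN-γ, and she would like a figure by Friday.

The 24-hour culture is what catches my eye. By then, IFN-γ released by peptide-specific cells has had time to draw in MAIT, γδ and NK cells, and those may supply most of the positive events. Her CD3 gate handles NK cells, but MAIT cells are mainly CD8+, and their abundance changes with age. I could plot an age difference in MAIT numbers and mistake it for vaccine memory.

Can the solvent wells rescue this? They can't, because the bystanders fire only where a peptide response is under way. Adding CD69 won't help either, as it rises on them too.

So I'll confirm that the panel includes TCRγδ, Vα7.2 and CD161, then rebuild the workspace. From live CD3+ singlets I'll discard γδ cells and Vα7.2+CD161-high cells, and only then select CD8. My readout will be the IFN-γ+ share of that remainder, less its solvent counterpart.

I don't know how large the distortion is for these peptides, so I'll plot every donor both ways. If those markers are missing, I'll ask for an eight-hour repeat before claiming any age effect.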